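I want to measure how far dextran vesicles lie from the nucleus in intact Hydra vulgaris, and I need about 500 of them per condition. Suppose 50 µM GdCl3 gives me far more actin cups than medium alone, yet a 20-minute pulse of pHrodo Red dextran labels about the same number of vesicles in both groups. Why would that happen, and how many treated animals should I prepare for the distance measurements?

The number of cups visible at one moment depends on how long each lasts as well as how often they form, so it cannot tell you how many vesicles get finished. In intact Hydra, GdCl3 can markedly increase cups with no detectable increase in vesicles labeled by a short pHrodo pulse.

Nobody knows why. The extra cups may stall or abort, or they may close into vesicles too new or too weakly acidified to light up. Your puncta counts cannot separate these possibilities. If you need to know, let the drug act first, pulse both groups with pH-insensitive dextran, and score cups, vesicles and total internalized signal after washing and after a short chase. If a gain appears only with that dye or the chase, try changing tracer or timing first.

Your distance measurements need visible vesicles, so divide 500 by the usable vesicles per control animal and prepare that many animals for each group. Check the treated yield as you go, since it could differ either way, and cut numbers only after a repeatable gain in labeled vesicles.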